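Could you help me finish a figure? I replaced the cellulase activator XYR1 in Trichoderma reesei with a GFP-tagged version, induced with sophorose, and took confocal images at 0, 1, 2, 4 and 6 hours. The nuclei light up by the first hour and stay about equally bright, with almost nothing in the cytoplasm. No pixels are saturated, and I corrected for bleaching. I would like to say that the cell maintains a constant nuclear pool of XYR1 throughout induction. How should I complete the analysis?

That claim needs a time-matched Western blot. GFP resists proteolysis and can keep glowing after XYR1 has been destroyed. Free GFP also appears to cross nuclear pores poorly in this fungus, so bright nuclei with dark cytoplasm could conceal a shrinking pool. Here is my plan.

1. Confirm that the fusion works by testing both tag orientations for complementation of a deletion strain.
2. Repeat the induction. At every time point, take images and immediately freeze biomass from that same culture. Extract cold with protease inhibitors.
3. Load about 20 µg of protein per lane and probe with anti-GFP. Keep everything from the full-length fusion down to free GFP, about 27 kDa, on the membrane. This separation matters most, because the microscope adds the two together.
4. Include an untagged strain to identify nonspecific bands, a stable fusion to help reveal degradation during extraction, and a much smaller load from a GFP-only strain. Image that last strain to see whether free GFP equilibrates across the nuclear envelope.
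5. From unsaturated bands, measure the loading-normalized full-length signal. Also calculate the intact fraction, which is the full-length signal divided by the sum of all GFP-specific bands.
6. If the fraction stays high, your fluorescence curve is a reasonable proxy. If it falls, use the full-length band for abundance. Blot nuclear fractions to establish the specifically nuclear amount.
7. Compare the result with cellulase transcripts. To test turnover, add cycloheximide, starting around 50 µM, and see whether the full-length band disappears faster than the fluorescence.

Very early images may underestimate XYR1, since new GFP takes roughly 30 minutes to mature. The size of any later overestimate is unknown, and breakdown inside nuclei is only inferred. Until you have the blot, write that nuclear GFP fluorescence persisted and that the amount of intact XYR1 is undetermined and could have fallen.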